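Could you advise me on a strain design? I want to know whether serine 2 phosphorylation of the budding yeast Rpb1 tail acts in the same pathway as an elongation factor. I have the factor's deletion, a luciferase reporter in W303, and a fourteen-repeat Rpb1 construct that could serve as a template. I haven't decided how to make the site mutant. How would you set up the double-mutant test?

Start with what your template would bring along. It has fourteen repeats where the native tail has about twenty-six. Whenever an allele is built on a reduced scaffold, the reduction enters every later cross, and a loss that cells tolerate alone may become serious alongside two other defects.

Your double mutant would really alter the site, the factor and the tail length. An exaggerated reporter defect could then persuade you that two partners work separately. This reversal is known for fission yeast Spt5 and Prf1. For Rpb1 it is a suspicion that needs testing.

Count a shortened array as a mutation that can convert epistasis into synergy, even if its control seems normal and the site mutant alone is indifferent to length. Have the full native tail synthesized with serine 2 replaced wherever it occurs, check by plasmid shuffle that it supports growth, since this substitution can be lethal, and integrate it at RPB1 if it does. Measure wild type, both singles and the double at that length. If you also use the short template, make the same four strains with it, but assign the pathway from the full-length set.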